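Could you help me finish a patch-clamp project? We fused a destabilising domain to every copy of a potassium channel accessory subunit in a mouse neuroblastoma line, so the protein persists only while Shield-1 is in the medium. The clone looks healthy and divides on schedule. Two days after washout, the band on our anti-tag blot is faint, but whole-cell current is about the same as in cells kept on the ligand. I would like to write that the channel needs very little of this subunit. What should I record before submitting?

Record from the unedited parent first. The fusion may hinder the subunit, or Shield-1 may stabilise too little of it. Both of your groups could then have equally poor currents while dividing normally, and their ratio would cancel the defect.

1. Patch parent and clone, each with and without Shield-1, in interleaved sessions. Express current density, P, in pA/pF at one fixed voltage, without rescaling each line to its own control.

2. Calculate B = P(clone, +ligand)/P(parent, +ligand), followed by W = P(clone, −ligand)/P(clone, +ligand). Provided the ligand does not affect the parent, B × W is the fraction of normal current left. Give confidence intervals for all three.

3. Blot both lines with an antibody against the native subunit, since the parent has no tag.

If B and W are both near one, a little subunit may suffice, or it may be redundant or uninvolved. A knockout would test whether any is needed. If B is low, write that the clone is already impaired and further depletion had no detectable effect. Then examine independent clones and titrate Shield-1, remembering that failure to restore the current would not identify the cause.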